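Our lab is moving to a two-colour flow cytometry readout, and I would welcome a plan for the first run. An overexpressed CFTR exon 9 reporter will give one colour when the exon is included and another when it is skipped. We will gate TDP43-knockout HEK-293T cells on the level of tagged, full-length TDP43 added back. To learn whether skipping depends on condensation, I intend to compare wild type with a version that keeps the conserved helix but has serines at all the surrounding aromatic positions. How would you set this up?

Your substitutions include the two tryptophans flanking the helix. In these cells they contribute to splicing of this reporter separately from enabling droplets, which is at least part of why replacing all the aromatics impairs skipping almost as much as deleting the C-terminal domain. Cytometry would measure that defect precisely without telling you whether condensation caused it.

Replace only the phenylalanines with serine, and keep the tryptophans, tyrosine and helix. This blocks visible condensation and largely preserves splicing.

Run that mutant beside wild type and a C-terminal deletion, comparing colour ratios within the same TDP43 expression gates. In parallel wells, image versions with GFP in place of the RNA recognition motifs 24 hours after transfection, and score droplets against nuclear fluorescence.

Add RT-PCR for DNAJC5 and ITPR3 in stable lines with 2–4 µM nuclear TDP43, because a reporter failure can coexist with substantial endogenous activity.

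Expect a small shift in colour ratio and roughly wild-type cryptic exon skipping, and read that as splicing without a need for bulk condensation.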